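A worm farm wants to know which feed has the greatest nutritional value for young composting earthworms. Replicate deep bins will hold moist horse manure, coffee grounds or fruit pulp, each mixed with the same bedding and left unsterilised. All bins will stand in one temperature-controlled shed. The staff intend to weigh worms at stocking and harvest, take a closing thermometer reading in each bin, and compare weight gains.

A worm grows at the temperature of the material around it, and decomposing material makes its own heat. A bin warms whenever heat is produced faster than it escapes. Since feeds decompose at different rates, one may peak and cool before another has warmed.

Two temperature curves can therefore end together after running far apart. In bulk fly larva rearing, the hidden gap can top 20 °C. Its size in worm bins needs checking directly, because volume, depth and aeration all affect it.

Final weight accumulates the effects of every day, whereas a closing temperature describes only the last. Mild warmth may improve a feed's apparent value, and excess heat may depress it. Interpreting weight thus requires the whole temperature history, which leads to these steps.

1. Read every bin's core at least daily from filling. This is the essential record. Add pH, edge temperature and worm location, since worms can retreat from the middle.
2. Weigh a sample daily. Over a short interval, weight follows approximately W2 = W1 × exp(r × days), so percentage growth per day is 100 × ln(W2 / W1) / days.
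3. Graph temperature, pH and growth together. Compare the height, date and length of the peaks. Test the feed-by-time interaction with bins as the repeatedly measured units.
4. Look for slower growth during or after warming, and count survivors. Total the time above several temperature thresholds, because an ambient tolerance limit is not a limit for the core.
5. Where histories differ, attribute performance jointly to the feed and the environment it produced. If just one feed heats, statistical adjustment cannot reliably disentangle the two.
6. To isolate heat, repeat every feed cooled and uncooled at equal ration, moisture and stocking density. Verify that the cooled curves agree. If the weight gap narrows, heat is implicated.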